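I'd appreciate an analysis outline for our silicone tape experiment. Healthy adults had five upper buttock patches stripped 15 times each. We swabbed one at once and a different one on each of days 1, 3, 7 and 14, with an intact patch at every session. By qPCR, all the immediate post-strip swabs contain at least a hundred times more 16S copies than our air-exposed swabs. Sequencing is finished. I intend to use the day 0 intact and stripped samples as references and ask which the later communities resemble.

Your two references are suitable, so proceed as planned.

A freshly stripped patch makes a poor baseline when the tape has removed nearly all the bacteria. On the upper buttock this can happen by about 15 strips, leaving a profile dominated by contaminants and exaggerating every later distance. The remedy then is a separate reference patch at about 10 strips. However, your stripped swabs are a hundredfold above blanks, so your tape left a measurable community behind. Strip counts vary with adhesive and pressure, and the measured load is what decides the matter.

1. Run all samples and blanks through the same quality filtering and denoising. Apply your normal contaminant screen, and if you used pre-amplification, confirm that it left proportions intact.
2. Build one phylogenetic tree for the dataset and handle unequal read depths consistently.
3. Assign each participant's day 0 intact sample as their surface reference and their immediate post-strip sample as their deeper reference. Keep comparisons within participants, since individuals differ more than skin layers do.
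4. Compute weighted UniFrac from each later stripped patch to both references.
5. Estimate background change from the distances between the later intact patches and the original surface sample.
6. Show both curves. At each visit, subtract the distance to the deeper reference from the distance to the surface, and summarise across participants with a confidence interval. Positive values mean closer resemblance to the deeper community.

Communities may look like the surface early on and like deeper layers by two weeks. Support for that pattern is limited and inconsistent across laboratories, so test it against your own curves. A return to the surface composition could also take longer than your follow-up. In the paper, give the tape type and qPCR loads alongside the strip count, so that readers can see that the reference was sound.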